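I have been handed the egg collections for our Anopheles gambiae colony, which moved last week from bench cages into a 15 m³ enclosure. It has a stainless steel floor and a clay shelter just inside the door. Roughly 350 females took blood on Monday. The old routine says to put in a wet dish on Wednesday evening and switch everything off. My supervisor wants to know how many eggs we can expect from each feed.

The instruction I need to change is switching everything off. Over that much steel, in total darkness, these females may well lay on the floor. It probably looks like water to them, and my dish will cover less than one percent of it. I could end up blaming Monday's feed for eggs I simply failed to collect.

So I will keep a faint, cool lamp pointed at the dish until morning. A dark card underneath would offer little contrast without light, and general twilight would not single the dish out.

Before Wednesday's dusk, I will put a soaked sponge topped with filter paper in a 16 cm dish next to the shelter. The lamp needs a socket independent of the room timer, and I will keep its beam off the steel as far as possible.

There is no established brightness, and the advice comes from practical experience, so I will also clean and mark some floor squares. On Thursday I can scale their counts to the full floor and see what share of all the eggs reached my dish.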